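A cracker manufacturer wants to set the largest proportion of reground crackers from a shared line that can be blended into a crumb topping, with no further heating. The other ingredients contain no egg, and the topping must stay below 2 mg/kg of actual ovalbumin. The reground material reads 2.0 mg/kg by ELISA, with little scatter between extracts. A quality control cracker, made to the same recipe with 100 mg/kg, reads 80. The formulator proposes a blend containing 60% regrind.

The usual calculation divides 2.0 by the control's recovery of 0.80, giving 2.5 mg/kg in the regrind and 1.5 in the topping. Its flaw is assuming that recovery is independent of concentration.

A reading arises only from protein that survives baking in a form that can be extracted and recognised. Kit standards never pass through your oven, so they cannot account for this. For true content c, the reading is y = R(c) × c, where R is recovery. Correcting with a control at concentration H therefore returns c × R(c)/R(H).

For baked egg, R can be about 80% near 100 mg/kg but only 35–40% at a few mg/kg, so the estimate can be half the truth. Replicates share this bias and still agree. Those figures rest on limited evidence and the cause is unsettled, so measure R yourself.

1. Identify the decision level. At 60% inclusion, the regrind must be below 2/0.60, or about 3.3 mg/kg.
2. Bake a blank and references at roughly 0.5, 1, 2 and 5 times that level, mixing diluted egg premix into the dough.
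3. Calculate each true content as ovalbumin added divided by finished mass.
4. Extract each several times alongside the regrind, and divide mean reading by true content. Use one factor only where this ratio is flat.
5. Otherwise, take the references whose readings y1 and y2 enclose y, and calculate c = c1 + (y − y1)(c2 − c1)/(y2 − y1). Do not extrapolate below the lowest reference.
6. Verify the curve with an independent bake at the decision level. Accept regrind only if it reads lower by more than the measurement uncertainty.

The maximum inclusion is 2/c, reduced to allow for uncertainty. The proposed blend fails whenever recovery is below 2.0/3.3, about 60%, so withhold approval meanwhile. At 40% recovery, the topping would contain 3 mg/kg.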